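Reading quickly, I'd have called a worm mutant normal because detergent still washes out its lamin, the meshwork lining the nucleus, as meiosis begins. Yet mutants missing a few phosphorylation sites can pass that test while failing to move lamin into the nuclear interior. Possibly their remaining phosphorylation is enough for extraction alone.

More broadly, passing a test shows only that there was enough activity for that test.

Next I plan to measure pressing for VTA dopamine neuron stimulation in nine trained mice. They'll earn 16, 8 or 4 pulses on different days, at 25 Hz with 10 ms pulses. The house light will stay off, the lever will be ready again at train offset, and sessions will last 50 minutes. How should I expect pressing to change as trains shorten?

With the next reward always within reach, the threshold for a full response may be low, and cuts that stay above it won't register. Removing pulses is like removing phosphorylation sites, and uninterrupted pressing is my extraction assay. I could well see a nearly flat line, probably set by how fast mice can press, and mistake it for equal reinforcement.

My counterpart to the stricter lamin measurement is whether pressing survives a gap. With a 1 s lockout from train offset, 16 pulses can maintain pressing while 8 give intermediate rates and 4 approach the floor. That timing is an empirical matter, and labs' findings diverge: 3 s depresses everything in one mouse setup, yet rats can persist on 20 s intervals.

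I'll pilot 0, 1 and 3 s, then return to 0 to check fatigue. I'll also try ratios of 5–10, whose support comes from frequency comparisons in rats, and drop them if pressing collapses for every train.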